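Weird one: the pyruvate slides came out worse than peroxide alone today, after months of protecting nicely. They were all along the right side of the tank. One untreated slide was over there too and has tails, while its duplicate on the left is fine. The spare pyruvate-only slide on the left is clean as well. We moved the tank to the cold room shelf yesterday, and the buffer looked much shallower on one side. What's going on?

Your tank is almost certainly tilted on the new shelf. The untreated duplicates give it away: the same cells have tails on the right and none on the left, so position is affecting the result. The clean pyruvate-only slide also argues against the pyruvate having gone bad, although it was on the good side.

Uneven buffer depth makes the field and cooling uneven, and barely covered gels can warm up or partly dry. I'd expect the right to be the shallow side, but check. Because all the pyruvate plus peroxide slides sat there, you can't separate treatment from position, so repeat the run rather than trying to correct the scores.

Put a spirit level on the slide platform in both directions, with the tank filled and in place, since shelves can sag under load. Shim it or move it to a solid bench, then measure the depth at all four corners. Use your usual buffer volume, covering the gels by at least a few millimetres, and check that voltage and current match your earlier runs.

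Before using real samples, run untreated and peroxide-treated slides, each from a single batch, at the left, middle and right. If each set agrees across the tank, you're ready. If the right still gives tails when level, look for a cold room fan or lamp affecting that side, then for a loose or bent electrode wire. Moving the tank back to its old spot is the quickest fallback, and tells you whether the location or the tank is at fault.

For the repeat, put each treatment's duplicates on opposite sides and fill gaps with blank slides. Once the tank is level, tape around its feet so it always goes back in the same place.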